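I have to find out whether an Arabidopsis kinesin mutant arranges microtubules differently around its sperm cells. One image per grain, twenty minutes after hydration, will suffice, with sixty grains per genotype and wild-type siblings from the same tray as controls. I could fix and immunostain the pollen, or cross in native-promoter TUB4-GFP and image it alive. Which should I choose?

Differences in growing conditions often confound pollen comparisons, but these siblings share a tray. The real distinction is that one method detects the existing polymer, while the other needs the cell to build a modified subunit into it. When little of that subunit is incorporated, or much remains free, normal and abnormal structures can look equally blank.

With TUB4-GFP, I could thus find no difference and wrongly dismiss the kinesin. Tagged pollen tubulins can be diffuse in Arabidopsis grains even under native promoters in their own mutants, although neither explanation has been proved. The record across laboratories is mixed, so I would check any such line against stained grains before crossing it.

I will use anti-β-tubulin staining for this single time point. If I then need live images, I will introduce LAT52::mCherry-MBD, since this N-terminally tagged MAP4 microtubule-binding domain labels grains and tubes where tubulin and EB1 fusions can fail. I will choose a moderately expressing homozygous line, confirm the expected normal germination, growth and fertility, and use my stained wild-type images to rule out excess bundling before crossing it to the mutant.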